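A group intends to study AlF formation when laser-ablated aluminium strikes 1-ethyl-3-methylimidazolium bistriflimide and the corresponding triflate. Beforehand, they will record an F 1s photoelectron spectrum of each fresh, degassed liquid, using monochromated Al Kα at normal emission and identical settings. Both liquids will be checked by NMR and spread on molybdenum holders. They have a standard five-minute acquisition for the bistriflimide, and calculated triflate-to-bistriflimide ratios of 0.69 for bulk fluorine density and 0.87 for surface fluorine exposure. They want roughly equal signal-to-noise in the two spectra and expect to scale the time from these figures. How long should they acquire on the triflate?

Al Kα excitation ejects F 1s electrons with about 800 eV of kinetic energy. Their mean free path in an organic liquid is roughly 2 to 3 nm, so at normal emission the spectrum samples about 6 to 9 nm, or many ion layers. The outermost layer supplies only a minority of the signal, and turning its CF3 groups towards the vacuum changes their attenuation only slightly. The exposure ratio of 0.87 may matter for aluminium striking the surface, but the bulk ratio of 0.69 is the better predictor of photoelectron intensity.

That density ratio already includes the three versus six fluorines per anion and the different molar volumes, so no further stoichiometric correction is needed. Both liquids carry fluorine in CF3 groups, giving essentially the same cross-section and similar peak widths. With identical settings, the triflate should therefore give about 0.69 times the count rate.

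When peak counts dominate the noise, signal-to-noise grows as the square root of count rate multiplied by time, and the matching time is 5/0.69, or 7.2 minutes. Squaring the ratio would give 10.5 minutes, but that applies to a weak peak on a dominant, unchanged background. F 1s is strong in both liquids, so background should add only a little to the required time. Beam damage is unlikely to change much over two or three extra minutes with a monochromated source.

They should acquire on the triflate for about seven and a half minutes.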